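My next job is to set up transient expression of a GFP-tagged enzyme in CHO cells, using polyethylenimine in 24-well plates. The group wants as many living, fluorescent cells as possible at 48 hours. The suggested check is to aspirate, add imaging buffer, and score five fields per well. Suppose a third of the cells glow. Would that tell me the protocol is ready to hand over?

A third of how many? Aspirating removes floating cells, so I could get that score from a thriving well or one that has lost most of its population. I need an absolute yield.

I know that plasmid lipofection can kill over half of a sensitive human cancer line, and that much of the death is caspase-dependent apoptosis. Q-VD-OPh blocks caspases and helps in HeLa and AsPC-1. In HeLa it can roughly triple the expressing fraction counted by microscopy. I have hamster cells and a polymer reagent, so I will test it before writing it into our protocol.

First, I will seed nine matching wells. Three will be transfected with inhibitor, three will be transfected with DMSO alone, and three will stay untransfected to show normal growth and viability.

Next, I will dissolve Q-VD-OPh at 50 mM in DMSO. The volume needed is 100 µM × 500 µL ÷ 50,000 µM, or 1 µL per well. That gives 0.2% DMSO, which I will match in the vehicle wells. Both additions go in 20 minutes ahead of the complexes, and any replacement medium must contain them too.

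At 48 hours comes the step I must not skip. I will save each well's medium, detach the remaining cells, and combine the two. Then I will count the suspension and measure dye exclusion and fluorescence. Total cells times the viable fraction times the GFP-positive fraction of viable cells gives the number the group cares about.

I won't report a larger green fraction as better delivery, since it might just reflect survival. My decision will rest on yield: Q-VD-OPh enters the protocol if it beats DMSO, and otherwise I will try less DNA or polymer first.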